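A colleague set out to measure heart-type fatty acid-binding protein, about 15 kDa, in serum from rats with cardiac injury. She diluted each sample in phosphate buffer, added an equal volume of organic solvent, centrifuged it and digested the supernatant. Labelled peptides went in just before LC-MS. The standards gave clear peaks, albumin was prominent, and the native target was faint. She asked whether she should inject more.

The preparation needs attention before the injection volume does. At 50% acetonitrile, albumin has not finished precipitating, while phosphate lowers the percentage at which small proteins leave solution. Adding more solvent to the buffered sample could therefore give a cleaner extract with even less target. Her standards would not reveal this, because they went in afterwards.

She should replace the buffer with pure water and move to 60% acetonitrile, using 50 µL of serum, 50 µL of water and 150 µL of solvent. Urea is unnecessary, as the solvent itself is partly denaturing. The mixture needs 10 minutes of bath sonication at 20 °C and a 10-minute spin at 12,000 × g before the supernatant is vacuum-dried.

These conditions are unproven for her rat protein. She should check both fractions by gel and target immunoblot at five-point intervals from 45% to 70%, adopting the lowest that removes albumin but spares the target. If all fail, she should dilute with more water. Intact protein spiked before and after precipitation will quantify the loss.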